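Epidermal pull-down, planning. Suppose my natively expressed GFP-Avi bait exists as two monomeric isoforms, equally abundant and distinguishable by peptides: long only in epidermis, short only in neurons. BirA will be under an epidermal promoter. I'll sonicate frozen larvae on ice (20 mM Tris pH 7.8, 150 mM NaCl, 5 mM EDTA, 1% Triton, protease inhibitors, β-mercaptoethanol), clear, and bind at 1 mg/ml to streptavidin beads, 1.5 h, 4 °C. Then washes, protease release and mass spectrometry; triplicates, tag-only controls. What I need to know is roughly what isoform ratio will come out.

Let's start in the intact larva. Both isoforms carry the Avi tag, but only the long one shares a cell with BirA, so only it should be biotinylated. Because both are monomeric, the long form will not bring the short one along as a dimer partner.

Then we sonicate, and BirA meets the neuronal bait. Could it label that pool during the binding step? To bring us near 1:1, it would have to label about as much bait in the lysate as it did during hours in living epidermis. Activating biotin requires ATP and magnesium, and we have 5 mM EDTA with no added magnesium. We have also diluted the enzyme, bait, ATP and biotin enormously, and kept everything cold. Sustained turnover should effectively stop. Some BirA may arrive already loaded with biotinyl-AMP, which it can transfer without magnesium, but that allows only one transfer per enzyme, at a slow rate in a cold, dilute lysate. We would expect a trace at most.

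The other route is unbiotinylated short isoform sticking to the beads. For that to matter, nonspecific retention would have to rival streptavidin capture. With detergent, salt and washes, that is unlikely for a soluble monomer, although protease would release whatever tagged bait did stick.

So we should recover almost entirely the long, epidermal isoform. As a rough planning figure, we can expect 20:1 long to short or better, with the short form possibly undetectable. The exact ratio will be set by background and detection limits, so we should quantify isoform-specific peptides against the input, where the 1:1 ratio calibrates their different responses, and report a lower bound if the short peptides are missing.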